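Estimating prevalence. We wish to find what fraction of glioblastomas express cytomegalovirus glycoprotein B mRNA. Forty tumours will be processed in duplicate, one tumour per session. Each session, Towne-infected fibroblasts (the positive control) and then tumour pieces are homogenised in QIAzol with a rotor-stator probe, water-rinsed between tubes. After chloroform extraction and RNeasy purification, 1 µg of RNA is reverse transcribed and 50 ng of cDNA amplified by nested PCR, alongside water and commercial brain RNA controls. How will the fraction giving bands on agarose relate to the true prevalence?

The probe enters the infected fibroblasts immediately before the tumour, with only a water rinse between them. A rotor-stator traps liquid inside its shaft and around its teeth, and RNA in QIAzol is protected from degradation, so any residue will be purified along with the tumour RNA.

Would enough carry over to matter? As a rough estimate, a million infected cells could contain a hundred million glycoprotein B transcripts. Transferring just one part in ten thousand gives ten thousand copies. If a few thousandths of the extract reaches the PCR, that leaves tens of copies, and nested PCR can detect a handful. This opportunity recurs for every tumour, because each session begins with the positive control.

The controls would not reveal it. Neither the water nor the commercial brain RNA touches the probe, so both can stay blank. Duplicates can agree because both follow the infected cells.

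The fraction giving bands is therefore likely to overestimate prevalence, and could approach 100% even if no tumour expresses the gene. The true figure cannot be recovered from these gels.

We should homogenise tumours with disposable probes or single-use bead tubes, prepare the positive control separately, and carry virus-negative tissue through every extraction. Reactions without reverse transcriptase will distinguish RNA from viral DNA. Sequencing existing bands may identify Towne where the amplicon distinguishes strains, but a prevalence estimate requires fresh tumour pieces.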